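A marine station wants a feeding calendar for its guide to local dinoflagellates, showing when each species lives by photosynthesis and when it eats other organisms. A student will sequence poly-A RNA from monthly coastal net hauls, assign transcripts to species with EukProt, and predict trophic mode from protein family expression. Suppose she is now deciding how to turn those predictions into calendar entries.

**1. Why can't she simply copy the calls into the calendar?**

For some coastal dinoflagellates, identical reads give year-round phototrophy with EukProt but summer heterotrophy with an extended PhyloDB.

**2. What should she add?**

She should re-bin against a second database containing her species, change nothing else, and compare samples classifiable with both. She should also check the calls against expression for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy.

**3. What goes in the calendar?**

She enters a predicted switch only where both databases and that expression support it. Where calls differ, she prints both and marks the entry unresolved.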